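Can a disabled protein still do something? In flies, an inactivated blocker of synaptic release serves as the control for the working version. Yet it can slightly change neuronal branching, possibly because some activity survives. Unless flies with neither version are included, a subtle effect may be missed.

A baseline that drifts toward the treatment conceals part of its effect.

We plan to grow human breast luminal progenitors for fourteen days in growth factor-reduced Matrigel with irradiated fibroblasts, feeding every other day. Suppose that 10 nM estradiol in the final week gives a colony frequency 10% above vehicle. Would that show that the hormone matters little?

Our control also carries an unmeasured influence, which could absorb much of the difference.

- The working blocker matches estradiol plus feeders.
- The disabled blocker matches vehicle plus feeders.
- Flies with neither match progenitors in vehicle alone.

Unlike the slight shift in flies, feeders can nearly double the readout, probably masking the hormone. The 10% could badly understate its capability.

Retest without feeders at 50,000 progenitors per 50 µL gel, dense enough for precultured cells to persist, and pilot survival if ours are uncultured. Reports conflict, so check whether vehicle stays near input and the hormone's gain widens. Assay PGR, GREB1, H19 and ESR1 at 24 hours, and possibly day seven. PGR is normally induced, but flat PGR and TFF1 alone are insufficient grounds for rejection.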